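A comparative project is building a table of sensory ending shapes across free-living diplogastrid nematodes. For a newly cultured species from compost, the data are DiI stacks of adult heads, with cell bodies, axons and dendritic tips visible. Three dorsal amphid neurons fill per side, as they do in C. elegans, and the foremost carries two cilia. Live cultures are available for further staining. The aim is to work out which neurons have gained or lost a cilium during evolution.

A quick entry of "ASK has gained a cilium" could record an evolutionary change by comparing two different neurons. To see why, consider how the image forms.

Suppose four cells lie from front to back in the order ADF, ASK, ADL, ASI. Each appears only if it takes up dye. With ADF dark, we see ASK, ADL, ASI, as in C. elegans. With ASI dark, we see ADF, ASK, ADL, the likely arrangement in Pristionchus pacificus. Both give three spots, so counting more animals cannot separate them. We need a feature independent of which cells fill, and the procedure follows from that.

1. Fix one identity by its wiring. ADL alone sends its axon laterally into the nerve ring without using the amphid commissure, then branches dorsally and ventrally. This outweighs cilium count, which differs even between ADL homologs and is the very trait being compared.
2. Read off the rank of ADL. Second place supports the C. elegans arrangement. Third place suggests ASK immediately ahead and ADF at the front.
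3. Obtain another view with DiO, which need not enter the same cells. Filling confined to the third cell and the ventral ASJ would match P. pacificus.
4. Add molecular evidence where possible. In P. pacificus, odr-7 and odr-3 reporters distinguish the first and second cells respectively, but promoters must be characterized anew in the compost species.
5. Only now compare endings. The putative ADF of P. pacificus has paired cilia rising from an enlarged base some 14 µm behind the nose, a distance to recalibrate locally. Follow each dendrite continuously, since AWA may also have two cilia and a tight pair may look like one. Channel position and sheath entry order vary too much to help.

If the foremost cell is ADF, no gain is required, because C. elegans ADF already has two cilia. Mark that homology as tentative unless evidence beyond ending shape supports it.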